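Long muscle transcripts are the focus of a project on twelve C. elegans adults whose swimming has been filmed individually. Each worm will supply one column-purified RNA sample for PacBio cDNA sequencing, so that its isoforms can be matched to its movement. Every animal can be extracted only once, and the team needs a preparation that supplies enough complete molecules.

The supply of complete molecules equals the amount recovered multiplied by the fraction unbroken. Warm digestion in detergent and proteinase K gives about the same amount as bead milling, but can sharply lower that fraction, probably through nuclease activity during slow lysis. Later homogenization cannot rejoin fragments.

It follows that milling should come first, with no digestion. Drop each worm into RLT containing 1% beta-mercaptoethanol, mill promptly with a steel bead, centrifuge, and purify on silica. Two 2-minute rounds at 20–30 Hz are provisional settings, so first confirm sharp ribosomal peaks using pooled spare worms.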